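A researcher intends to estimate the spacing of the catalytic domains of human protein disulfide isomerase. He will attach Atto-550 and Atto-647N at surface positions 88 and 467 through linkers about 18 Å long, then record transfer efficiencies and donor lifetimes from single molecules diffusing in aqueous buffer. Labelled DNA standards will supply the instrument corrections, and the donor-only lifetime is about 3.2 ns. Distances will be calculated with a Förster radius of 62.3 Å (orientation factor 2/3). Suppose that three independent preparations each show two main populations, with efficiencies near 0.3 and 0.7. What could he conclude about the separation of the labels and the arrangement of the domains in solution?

The separation follows from R = R₀(1/E − 1)^(1/6), which gives about 72 Å at an efficiency of 0.3 and 54 Å at 0.7.

If those figures proved misleading, the step hidden from the DNA standards would be how the dyes behave on the protein. Both are fairly hydrophobic, and this enzyme has hydrophobic binding surfaces, so some sticking is credible. For orientation alone to produce both peaks at one distance, however, the orientation factor would have to differ about 5.4-fold between two states, each lasting for much of a millisecond-scale transit. That requires persistent, strong alignment, which is unlikely with surface sites and 18 Å flexible linkers. Partial restriction is more plausible, but distance depends only on the sixth root of the factor. Values from 0.4 to 1.0 would change the estimates by roughly 8% or less, against a 33% difference between them. Anisotropy measurements could tighten that uncertainty.

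A second possibility is that each peak averages over conformations that exchange faster than a molecule crosses the focus. This would make the distances effective averages without erasing the difference between the populations. The donor lifetimes already being collected can reveal it, since fixed distances predict about 2.2 ns and 1.0 ns. Values appreciably longer, after allowing for linker motion, would indicate rapid exchange.

He could reasonably conclude that the enzyme adopts at least two conformational ensembles in solution, with the labels about 72 Å apart in one and 54 Å apart in the other, each uncertain by roughly 5 Å. These support a more open and a more closed arrangement of the catalytic domains at the labelled sites. The figures describe dye separations, so converting them to residue or domain spacings requires modelling the linkers, and one label pair cannot distinguish hinge closure from domain rotation.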